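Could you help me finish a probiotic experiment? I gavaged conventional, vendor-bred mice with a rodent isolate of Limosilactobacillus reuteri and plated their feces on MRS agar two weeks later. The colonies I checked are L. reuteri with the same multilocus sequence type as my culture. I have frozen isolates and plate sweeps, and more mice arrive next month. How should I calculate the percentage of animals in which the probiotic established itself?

First find out whether those colonies descend from your culture. Conventional mice often carry L. reuteri, and distinct strains can share the few housekeeping sequences used for MLST. If a resident kept your probiotic out, every mouse could still score positive with no engraftment at all.

1. Begin by comparing the genomes of your stock and recovered isolates. You have no baseline samples, so you need this resolution or a marker validated as specific to your strain. Include several stock colonies to see how much the culture itself varies.
2. Plate feces from next month's mice before gavage and freeze what grows. Repeat this for each delivery, since carriage can change between batches. Verify that your assay distinguishes these isolates from the probiotic.
3. House and analyze carrier cages separately, as excluding them may leave few mice. Give vehicle alone to some animals from the same delivery, in their own cages. They should remain negative for your strain.
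4. Pick colonies at random. The chance that n picks miss a strain making up a fraction f is (1 − f)^n, or roughly 5% for 14 picks and a one-fifth share. To find rarer cells, use selective plates only after showing that residents cannot grow on them.
5. Divide the number of mice with confirmed probiotic by the number dosed. Estimate each burden as total CFU times the fraction of tested colonies that match.
6. Look for mismatches concentrated in particular cages or deliveries. Failure in carriers does not tell you how the dose performs in noncarriers.

This advice draws on Staphylococcus aureus, where purchased mice can carry ST8 residents and yield only those after receiving another ST8 strain. That evidence is incidental and from one facility, so let your baseline cultures show whether it applies here. For now, report the sequence type with its origin unconfirmed.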